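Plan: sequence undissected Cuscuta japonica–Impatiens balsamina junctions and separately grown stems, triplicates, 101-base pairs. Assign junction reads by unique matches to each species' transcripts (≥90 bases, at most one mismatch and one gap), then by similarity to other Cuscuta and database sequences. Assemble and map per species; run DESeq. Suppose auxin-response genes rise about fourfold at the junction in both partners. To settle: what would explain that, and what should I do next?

With both plants in one library, the first thing to consider is whether reads from conserved auxin genes could be credited to the wrong partner. To manufacture a fourfold rise, foreign reads would have to outnumber a gene's own reads about three to one. Cuscuta and Impatiens belong to different orders, and their homologues should typically differ at roughly ten or more positions in 90 bases, whereas you allow one mismatch and one gap. The similarity step is looser and may misplace some reads, but it is unlikely to do so on that scale, across many genes and in both directions. Mapping and normalising each species separately also handles their unequal shares of the library.

The other consideration is the comparison tissue. A junction contains haustoria and developing vascular cells that ordinary stems largely lack, and unattached dodder differs in nutrition and often in age. Those differences could contribute appreciably, so fourfold is a tissue average and need not mean fourfold induction in each cell. However, the new tissue is itself part of the junction's biology, and dodder nutrition would not readily explain a matching rise in the host.

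The likeliest explanation is a real local increase in auxin signalling in both partners, associated with haustorial development, host cell division and the differentiation of connecting vascular tissue. The counts won't tell you which plant supplies the auxin, or whether its concentration or the sensitivity to it has changed.

Go ahead as planned, and run the pure-stem reads through the same assignment pipeline to measure the error rate at no extra cost. Next, confirm a few Aux/IAA, GH3 and SAUR genes by species-specific qPCR, including stem flanking the junction on the same plants, and locate their expression by in situ hybridisation. Then apply auxinole or the transport inhibitor NPA locally and score penetration and xylem bridges to test whether auxin is required.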